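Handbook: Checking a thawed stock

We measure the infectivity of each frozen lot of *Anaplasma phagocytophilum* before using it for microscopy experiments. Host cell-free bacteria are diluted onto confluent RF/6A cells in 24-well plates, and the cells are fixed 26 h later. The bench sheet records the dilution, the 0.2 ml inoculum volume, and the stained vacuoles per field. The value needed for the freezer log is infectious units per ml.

These counts arise because each infectious unit forms one vacuole, and vacuoles do not fuse. At about 18 h, however, they start releasing bacteria. By 26 h, primary vacuoles have been lost and secondary ones seeded, leaving counts roughly fourfold low. Repeat such titrations, because that factor is not a dependable correction.

1. Plate duplicate twofold dilutions immediately, since infectivity halves in about an hour at 37°C.
2. Centrifuge at 1,000 × g for 3 min, incubate for 1 h, wash twice with warm buffer, and add antibiotic-free medium. This synchronizes infection.
3. **At 16 h, add chloramphenicol to 105 µM (34 µg/ml) in every well and leave it on.** Release requires bacterial protein synthesis, so this preserves a single round of infection.
4. Fix at 24–26 h in ice-cold methanol for 10 min, while the block holds.
5. Count vacuoles positive for DAPI and P44 in four 40× fields per dilution. Use wells with fewer than 50 per field to avoid crowding.
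6. Log infectious units/ml as mean count × (well area ÷ field area) × fold dilution ÷ 0.2 ml.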